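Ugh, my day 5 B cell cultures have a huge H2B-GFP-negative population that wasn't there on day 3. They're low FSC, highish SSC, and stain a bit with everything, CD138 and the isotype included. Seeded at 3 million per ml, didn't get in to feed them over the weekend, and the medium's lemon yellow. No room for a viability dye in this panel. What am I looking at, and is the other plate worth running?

Those are almost certainly dead cells from an overcrowded, starved culture. They shrink, lose GFP fluorescence and bind antibodies nonspecifically, so that CD138 isn't evidence of plasmablasts.

1. Check the other plate with trypan blue. If it's equally yellow or mostly dead, repeat the experiment, because the survivors will give biased differentiation and division numbers.
2. If it's roughly 70 percent viable or better, run it as a preliminary look, with Fc block and tight scatter and singlet gates, excluding isotype-bright events.
3. Add DAPI or propidium iodide to a separate, unstained aliquot to check that gate without needing panel space.

Next time, seed at 0.2 to 0.5 million per ml and split on day 3 with fresh stimuli. A Monday start lets you feed on Thursday, though day 5 lands on Saturday.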